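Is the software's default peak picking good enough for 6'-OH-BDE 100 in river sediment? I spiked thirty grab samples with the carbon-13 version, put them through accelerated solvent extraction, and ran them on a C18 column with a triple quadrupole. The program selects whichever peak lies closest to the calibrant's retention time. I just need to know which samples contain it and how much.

Those defaults would understate recovery and could report positive samples as negative. Both your target and its carbon-13 version convert to an unknown OH-pentaBDE eluting just beforehand, especially after accelerated solvent extraction. Use the carbon-13 trace to pinpoint the two peaks in every run. Add their areas, do likewise for the matching native peaks that pass the confirmation transition, and divide the native sum by the labeled sum. Rebuild your curve that way too. Flag samples showing only the earlier peak, and check matrix spikes, since correction may remain incomplete.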